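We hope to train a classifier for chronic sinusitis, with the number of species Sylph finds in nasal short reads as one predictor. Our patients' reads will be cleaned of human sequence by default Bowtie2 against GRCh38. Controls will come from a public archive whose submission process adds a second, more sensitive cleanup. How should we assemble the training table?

Match the host filtering first, or your classifier may learn processing instead of disease. On nasal reads cleaned like yours, a second Bowtie2 pass using `--very-sensitive-local` with mates unpaired leaves roughly a third of Sylph's species per sample. Nearly unchanged composition and negligible viral loss in simulations give no warning of this.

Obtain the archive's settings and reference, apply them to 5 to 10 patients, and compare counts before and after. Deposit your own reads using that strict pass against T2T-CHM13. Admit richness as a predictor only when patients and controls share an identical filtering history.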